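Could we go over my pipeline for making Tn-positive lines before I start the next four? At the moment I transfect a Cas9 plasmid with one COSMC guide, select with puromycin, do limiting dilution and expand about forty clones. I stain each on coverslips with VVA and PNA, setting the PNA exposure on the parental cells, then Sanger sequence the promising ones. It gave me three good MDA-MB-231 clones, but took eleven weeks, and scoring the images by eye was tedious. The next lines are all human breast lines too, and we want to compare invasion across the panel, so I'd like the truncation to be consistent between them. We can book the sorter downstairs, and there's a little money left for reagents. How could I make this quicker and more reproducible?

I'd switch to Cas9 RNPs and sorted pools, which takes about four weeks and avoids clonal differences in invasion.

1. Target C1GALT1, since COSMC knockouts can retain some core 1, probably through the weak backup chaperone COSMC2. This could vary between lines, and PNA exposures set on parental cells can hide it. Remake MDA-MB-231 to match.
2. Electroporate two synthetic guides separately, plus a non-targeting control, starting with 40 pmol Cas9 and 100 pmol guide per 200,000 cells.
3. After 7 to 10 days, treat with neuraminidase, since sialic acid masks T and Tn, then sort VVA-high, PNA-negative cells. Mock-sort the controls.
4. Expand, re-sort, confirm by Sanger deconvolution and freeze plenty.
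5. Use within five passages, restaining before experiments because unedited cells can take over.

Check sialyl-Tn without neuraminidase too, as it varies between lines. If a pool stays mixed, sort single cells and combine several verified clones.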